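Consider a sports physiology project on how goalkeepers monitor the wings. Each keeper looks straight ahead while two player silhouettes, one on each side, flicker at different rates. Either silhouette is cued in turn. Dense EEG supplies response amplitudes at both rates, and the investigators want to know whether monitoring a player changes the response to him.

Write the unattended amplitude at electrode e as R(e) and the attended amplitude as gR(e) + S(e), where S represents any change in shape. Pooled selection maximises [(g + 1)R + S]/2, but the effect is (g − 1)R + S. Unless S vanishes, their peaks can differ, even lying contralaterally and ipsilaterally respectively.

Since S is unknown, test everywhere. Sum adjacent, same-sign paired t-values passing p < .05. Randomly sign-flip keepers' whole difference maps 1,000 times, and accept clusters whose magnitude exceeds the 95th percentile of the largest absolute sums, correcting for both tags.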